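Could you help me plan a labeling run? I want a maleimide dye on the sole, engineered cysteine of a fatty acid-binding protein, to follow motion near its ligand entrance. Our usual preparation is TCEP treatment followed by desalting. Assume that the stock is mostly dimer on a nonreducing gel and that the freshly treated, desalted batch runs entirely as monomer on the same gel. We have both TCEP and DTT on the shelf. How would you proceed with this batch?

A nonreducing gel preserves disulfides between protein molecules, so a shift from dimer to monomer shows directly that the link has been broken. In your case that shift is complete in the very material you will label.

Switching to 10 mM DTT matters when dimer remains after TCEP, as with cytochrome b5 T70C, or when reduction has simply been assumed. The cysteine can then be unavailable while a long incubation loads dye onto amino groups. Your TCEP treatment has done its job, and a second reduction would only add handling and another reagent to remove.

Label promptly, starting with a fivefold molar excess of dye for two hours at room temperature, and then remove the free dye. Include a cysteine-free control, which should stay nearly unlabeled. Since you will interpret motion at one position, finish with the usual tryptic digest and tandem mass spectrometry, looking for dye on cysteine, lysine and the amino terminus.

Stay with TCEP for this construct, and add the dye to this batch now.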